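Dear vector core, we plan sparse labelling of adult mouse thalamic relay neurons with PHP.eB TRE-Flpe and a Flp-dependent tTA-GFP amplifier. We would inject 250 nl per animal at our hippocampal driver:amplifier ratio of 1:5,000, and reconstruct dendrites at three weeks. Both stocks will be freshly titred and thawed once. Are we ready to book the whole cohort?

Degraded virus is the usual worry, but fresh titres and a single thaw make it unlikely. My concern is the borrowed dose. A level that satisfies an easy responder can draw nothing from a demanding one. The yeast membrane-linking complex CORVET, for instance, looks inactive on vesicles made for its relative HOPS, partly because it needs much more of one lipid.

Your relay neurons could similarly be infected yet never switch on, and seem impossible to label. That is only a suspicion, but the ratio depends strongly on cell type: Purkinje cells need about 1:30, or 30–300 times more driver than CA1.

Please first pilot 1:10,000, 1:1,000, 1:100 and 1:10 with a constitutive red marker. Keep the amplifier at 60% throughout, because activation drops nonlinearly as genomes per cell fall. Strong red with little green calls for more driver. Book the cohort at whichever ratio gives separable cells.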